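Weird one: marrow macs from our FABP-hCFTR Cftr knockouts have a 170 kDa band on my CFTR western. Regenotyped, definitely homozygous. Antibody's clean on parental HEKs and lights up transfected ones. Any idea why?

My bet is human CFTR from the rescue transgene. The FABP promoter is meant to be intestinal, but marrow macrophages from this line express it too. Your genotyping only confirms that mouse Cftr is disrupted.

Run human-specific and mouse-specific RT-PCR on DNase-treated macrophage RNA, with the mouse assay targeting the disrupted region. Include knockout ileum and wild-type macrophages as the respective positives, and a no-RT control. Human signal without mouse signal points to the transgene.

A cross-reacting macrophage protein comes second, since HEKs can't control for proteins they don't express. Treat the lysate with PNGase F alongside transfected HEKs, denaturing at 37°C because boiling aggregates CFTR. Mature CFTR is broad and should drop to roughly 130 to 140 kDa. If your band stays put while the control shifts, switch to an antibody against another epitope. If it shifts, it could still be another glycoprotein.

Macrophages from a knockout without the transgene would settle it. Use those for loss-of-function work too, since human CFTR may mask a phenotype, although functional rescue is unproven.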